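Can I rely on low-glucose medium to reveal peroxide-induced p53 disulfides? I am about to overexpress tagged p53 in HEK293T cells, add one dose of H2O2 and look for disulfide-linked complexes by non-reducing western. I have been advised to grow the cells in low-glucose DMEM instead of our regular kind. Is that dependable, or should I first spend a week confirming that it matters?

Yes, you can rely on it in that system. After low-glucose culture, an H2O2 bolus produces about as much disulfide-linked p53 as the thiol oxidant diamide does. Regular 4.5 g/L DMEM gives no clear complexes, and extra peroxide won't rescue them, so skip the confirmation week.

Grow the cells in 1 g/L glucose before treating. The necessary adaptation time is unsettled, so include overnight and several-day cultures in your first run. Harvest at about 15 minutes alongside untreated and diamide controls in the same medium, and give the glucose concentration with your result.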